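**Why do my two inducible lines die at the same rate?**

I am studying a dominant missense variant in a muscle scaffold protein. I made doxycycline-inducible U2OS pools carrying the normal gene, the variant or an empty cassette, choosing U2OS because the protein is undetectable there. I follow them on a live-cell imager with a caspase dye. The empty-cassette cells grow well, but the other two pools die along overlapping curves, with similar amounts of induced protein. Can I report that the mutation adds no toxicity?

Not yet. Your cells lack this scaffold, but they may make a paralog that does its job. Inducing the normal protein could then raise their combined activity enough to kill. A variant that kills for its own reasons would look no worse, however finely you sample the curves.

Repeat the comparison with the paralog depleted:

1. List paralogs that share the scaffold's function or bind it. Measure them in U2OS and, ideally, muscle cells. If none is appreciably expressed in U2OS, skip the knockdown.
2. Give each of your three pools either control siRNA or siRNA against the abundant paralog. These six conditions are the heart of the test.
3. Start the siRNA at least a day before doxycycline, at a dose the empty-cassette cells tolerate, since they will be short of both proteins.
4. Image caspase activation and viability. Blot parallel wells at the endpoint to confirm depletion and equal induction.
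5. At a time chosen in advance, divide each readout by that of the empty-cassette pool given the same siRNA and doxycycline.
6. Across independent runs, test the construct-by-siRNA interaction, which asks whether depletion changes the gap between variant and normal protein. Repeat with a second siRNA.

Watch for the normal protein's curve dropping to baseline while the variant keeps killing. That supports a toxic gain of function, because a merely inactive protein should track the empty cassette. If both still kill, check the depletion and titrate doxycycline before interpreting anything.

Evidence for this kind of masking is narrow, and excess activity is an unproven explanation, so treat it as something to test. Confirm any difference in patient-derived cells against corrected controls, and see whether lowering the variant rescues them.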